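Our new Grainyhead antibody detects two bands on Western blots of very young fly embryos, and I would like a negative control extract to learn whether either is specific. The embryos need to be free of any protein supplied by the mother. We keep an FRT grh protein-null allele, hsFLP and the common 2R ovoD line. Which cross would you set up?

Most people would try ovoD first, but that chromosome is lethal over grh, probably because the insertion disrupts the gene, so you would get essentially no mothers. Instead, cross hsFLP; FRT grh/CyO virgins to males carrying ubi-GFP on the matching FRT arm. Heat the larvae to 37°C for one to two hours on two consecutive days. Mate the grh/GFP daughters to wild-type males, then hand-pick nonfluorescent embryos for your extract, since these come from mutant germline clones. Expect few, and confirm that unheated mothers lay essentially only glowing eggs.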